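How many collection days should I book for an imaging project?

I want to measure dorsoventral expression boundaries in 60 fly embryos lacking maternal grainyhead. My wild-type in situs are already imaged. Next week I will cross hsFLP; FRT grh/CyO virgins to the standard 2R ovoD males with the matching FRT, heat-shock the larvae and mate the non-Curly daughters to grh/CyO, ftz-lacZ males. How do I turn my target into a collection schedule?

Change the cross before booking anything, because it will give essentially no non-Curly daughters. That ovoD chromosome is lethal over grh, probably through an insertion in the gene, though this is only inferred. You can confirm the lethality with an unshocked cross.

Use males carrying ubi-GFP on the same arm and FRT as your allele. Heat-shock the larvae at 37°C for one to two hours on two successive days, then mate the non-Curly virgins to males lacking GFP. Before fixing, pick out the nonfluorescent embryos. Only homozygous mutant germlines produce these, so unshocked mothers should give essentially none.

Most eggs will glow, and sorting will set your schedule. In a pilot, measure the dark fraction f, the fraction s recovered at the right stage, and the number d you can collect and screen daily. Book 60/(f × s × d) days, and multiplex your probes.

Also, ftz-lacZ may be undetectable without maternal Grh. If far fewer than half the picked embryos stain, validate another marker or leave their zygotic genotype unassigned.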